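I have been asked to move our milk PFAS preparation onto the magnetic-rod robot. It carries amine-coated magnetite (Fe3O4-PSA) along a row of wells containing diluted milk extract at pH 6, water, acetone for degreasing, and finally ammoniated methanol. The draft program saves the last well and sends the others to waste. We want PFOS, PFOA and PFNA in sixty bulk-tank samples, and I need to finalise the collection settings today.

This order comes from weak anion-exchange cartridges, which hold PFAS until base arrives. These particles seem to rely partly on hydrophobic attraction, and plain acetone strips long-chain PFAS in about 30 seconds. Moving them by robot changes none of that. The program would probably discard most of the analyte and save the remainder.

So I will collect the acetone well. Fat has to go before loading, by freezing the extract at −20 °C for an hour and filtering. I will elute in 2 mL of acetone, withdraw the particles, evaporate nearly to dryness and redissolve in 200 µL of methanol. The vials will be polypropylene without PTFE liners, since fluoropolymers can contribute PFAS.

The evidence is thin, the split between wells is inferred, and rod mixing may elute less well than sonication. I will first run blanks and spiked milk and measure every well, adding labelled standards after elution so that they cannot mask losses. Each well's percentage recovery is 100 × (found − unspiked) / added, corrected for the aliquot.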